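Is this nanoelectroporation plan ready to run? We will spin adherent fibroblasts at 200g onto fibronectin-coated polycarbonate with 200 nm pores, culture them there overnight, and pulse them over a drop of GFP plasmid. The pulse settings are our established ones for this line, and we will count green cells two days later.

Best answer: Your plan resembles one that can go badly, in which cells are pressed onto a surface and expected to fit tightly against it. Pressing brings them close, but a seal probably also takes adhesion, which may be slow to develop. That is the likely reason why INS-1 cells pulsed within minutes of a spin take up very little plasmid on polycarbonate, even with fibronectin.

The trouble depends on the pulse arriving before the cells have taken hold, however, and yours have all night to attach and spread. Fibronectin is used successfully when cells are cultured on the membrane for hours. Keep your coating, pulse the next morning at your usual settings, and count as planned.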